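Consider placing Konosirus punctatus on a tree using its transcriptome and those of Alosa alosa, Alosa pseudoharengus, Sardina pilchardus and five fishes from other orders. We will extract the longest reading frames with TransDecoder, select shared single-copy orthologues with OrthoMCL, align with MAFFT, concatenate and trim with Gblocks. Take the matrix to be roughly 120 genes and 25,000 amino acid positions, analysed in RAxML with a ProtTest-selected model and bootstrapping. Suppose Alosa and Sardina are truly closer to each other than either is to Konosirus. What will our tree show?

A set of 120 genes is a small fraction of a fish transcriptome. That yield is unsurprising, because OrthoMCL groups must have exactly one member in all nine species, and missing transcripts, isoforms and duplicates disqualify many. The survivors will tend to be conserved, widely expressed genes.

Could that selection decide where Konosirus falls? It would have to leave too few informative sites or consistently favour the same wrong grouping. As a rough illustration, if only 5% of 25,000 positions vary among these four clupeiforms, that still gives over a thousand variable sites, ample unless the branch uniting Alosa and Sardina is extremely short. The filter selects on similarity, presence and copy number, with no evident reason to favour pairing Konosirus with either genus. An occasional hidden paralogue or discordant gene may disagree, but the average gene supplies under 1% of the matrix, and scattered conflicts should be outweighed by the shared history. Conserved proteins also align reliably and are unlikely to be saturated at this depth, so the selection is unlikely to alter the result.

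The tree should therefore show Alosa alosa and Alosa pseudoharengus as sisters, Sardina pilchardus as sister to that pair, and Konosirus punctatus as sister to all three, probably with high bootstrap support. The five fishes from other orders will lie outside this group, giving the arrangement (Konosirus, (Sardina, (A. alosa, A. pseudoharengus))).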